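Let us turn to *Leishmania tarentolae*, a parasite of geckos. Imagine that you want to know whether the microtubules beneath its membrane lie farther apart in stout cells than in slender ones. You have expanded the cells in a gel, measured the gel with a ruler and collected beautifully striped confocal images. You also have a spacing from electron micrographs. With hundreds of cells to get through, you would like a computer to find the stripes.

It is tempting to multiply your two numbers and tell the computer to look there. But the ruler describes the gel, and individual structures can depart from it, probably because their compositions differ. In *Trypanosoma brucei*, the corset appears about sixfold enlarged while the gel, cell length and axonemes grow a little under fivefold. That is enough to put the stripes outside a narrow filter.

Can you borrow the six, then? No, because the size and even the direction of the difference must be established for each structure, species and protocol.

So look widely first. Pick around ten level patches close to the coverslip, including both cell shapes, and average the slices holding the array. Take their Fourier transforms and look across the stripes, from 0.8 times to twice your predicted period. One over the dominant frequency is your spacing. Keep only that band, and the stripes should survive. Remove it, and they should fade.

Now you may narrow the filter around your measured average, leaving room for the spread. When you publish, give both the gel factor and your period divided by the native centre-to-centre spacing.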